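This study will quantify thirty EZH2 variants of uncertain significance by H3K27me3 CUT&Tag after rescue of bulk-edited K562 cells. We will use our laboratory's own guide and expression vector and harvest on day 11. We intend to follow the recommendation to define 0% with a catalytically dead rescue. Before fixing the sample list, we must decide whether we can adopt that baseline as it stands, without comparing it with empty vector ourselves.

Both baselines will be measured, and the dead rescue will define 0% if empty vector is higher. Empty vector is known to retain more H3K27me3 CUT&Tag signal than Y731F rescue in bulk K562 knockouts at day 14, which can make weak variants appear inactive. That does not establish the presence or size of a gap on day 11 with our reagents. One additional arm will show how much our scores depend on the choice.

1. Every biological replicate will include wild type, Y731F, empty vector and the variants. Arms will differ only in the insert and will be selected, sorted for matched expression and harvested together.
2. Variants will qualify for a catalytic score if they express and assemble into PRC2 normally. The others will be reported as having expression or assembly defects.
3. We will obtain normalized H3K27me3 signal, S, over a fixed set of regions, treating all arms identically.
4. We will calculate activity (%) as 100 × (S_variant − S_Y731F)/(S_WT − S_Y731F), using controls from the same replicate.
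5. Empty vector will be scored by that equation as well. Its value and confidence interval will be examined before any variant is classified, because a value above zero means that the choice of baseline changes the scores.
6. If a mechanism is required, we will deplete EZH1 in both baseline arms and verify its loss. Disappearance of the gap would favor EZH1 compensation. A remaining gap would favor suppression of residual EZH2 or another action of the dead protein. Scoring will proceed independently of this follow-up.

If the baselines agree, either is acceptable and we will retain Y731F as planned. If empty vector is higher, we will score from Y731F and include the empty-vector value in every results table.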